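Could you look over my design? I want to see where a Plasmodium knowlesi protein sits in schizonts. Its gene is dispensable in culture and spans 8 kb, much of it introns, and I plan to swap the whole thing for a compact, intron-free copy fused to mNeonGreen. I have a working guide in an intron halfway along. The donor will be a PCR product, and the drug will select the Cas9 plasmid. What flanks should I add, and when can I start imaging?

Keep your guide and put 800 bp of homology on each end of the donor. Because you are exchanging the whole gene, each arm sits about 4 kb from the cut. That is workable in P. knowlesi, where the edited fraction of survivors drops slowly as the arms move away.

Do not borrow the 400 bp arms from a routine tagging protocol. They do well beside a cut, but by 5 kb their yield is low and erratic. At that distance, 800 bp arms restore much of the loss and leave around half of the survivors edited. Your own proportion could differ, as this behaviour is known from reporter donors at a single dispensable locus.

Transfect, select and let the culture recover, then clone by limiting dilution. The longer arms give only a partial rescue, so a dark schizont in the bulk culture could simply be unedited, even with a strong junction band. Test each clone for integration and for loss of the intron-containing original, and do your localisation on those that pass both tests.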